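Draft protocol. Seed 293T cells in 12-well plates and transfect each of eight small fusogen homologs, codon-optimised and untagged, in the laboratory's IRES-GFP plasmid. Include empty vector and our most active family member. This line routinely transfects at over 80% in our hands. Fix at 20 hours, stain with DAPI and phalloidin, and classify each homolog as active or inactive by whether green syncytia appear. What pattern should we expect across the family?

Comments. Poor delivery is the usual fear, but cells that transfect this well make it an unlikely obstacle.

My concern is that a graded activity gets a yes-or-no verdict in a single, modified expression format. If a format costs some activity, vigorous samples still pass, while marginal ones join the truly inactive. A marker made separately from the test protein gives no warning.

In this draft, the modification is the downstream cassette and the marker is GFP. Expect the strongest homologs to fuse, but any weak ones may leave only single green cells, making the family seem less widely active than it is. IRES-GFP can hide a working fusogen even with its protein sequence untouched. Reduced expression of the upstream ORF is one possible explanation, but the cause is unknown, and we cannot predict which homologs will be affected. Please revise as follows.

1. Clone all eight untagged, each alone on its transcript in the same backbone, and make the primary calls from these.
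2. Put a separate GFP plasmid in parallel wells, keeping both controls.
3. Score stained syncytia for frequency and size at 18 and 48 hours, matching the times if you also run the IRES versions.
4. Retest any IRES negative in this plain format before adding a tag. If only the plain version reproducibly fuses, report it as fusogenic with construct-dependent detection.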